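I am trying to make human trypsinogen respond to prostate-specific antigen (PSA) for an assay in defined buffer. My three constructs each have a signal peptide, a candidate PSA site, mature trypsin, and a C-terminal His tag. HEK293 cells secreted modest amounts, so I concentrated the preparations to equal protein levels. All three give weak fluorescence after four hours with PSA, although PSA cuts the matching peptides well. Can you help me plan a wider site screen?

Your signal peptide runs straight into the PSA site, so trypsinogen's acidic propeptide is gone. Losing it can reduce expression and leave severalfold less activity after activation. Low yield together with low activity points to that shared scaffold, and concentrating will not fix it, because equal protein mass does not ensure equal activatable zymogen.

Before screening more sites, rebuild these three as signal peptide, entire native propeptide, PSA site, mature trypsin, and tag. PSA must cut exactly at the mature N-terminus, which also removes the propeptide. Express old and new versions together, recording yield and activity per milligram separately. The benefit rests on few constructs, so this comparison is your check.

Run time courses with and without PSA, and at the plateau divide activated Vmax by untreated Vmax to compare signal windows. Confirm propeptide loss by immunoblotting and the cut position by N-terminal sequencing. Finally, test any other proteases your samples may contain. Enterokinase can still activate this design, and serum inhibitors can block PSA, so keep both out of your buffer.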